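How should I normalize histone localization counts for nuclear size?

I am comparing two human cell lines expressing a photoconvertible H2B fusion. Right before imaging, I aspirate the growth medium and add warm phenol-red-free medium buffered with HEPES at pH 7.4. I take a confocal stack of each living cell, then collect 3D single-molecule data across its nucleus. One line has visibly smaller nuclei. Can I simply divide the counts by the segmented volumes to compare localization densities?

Divide each nucleus's localization count by its own measured volume, just as you propose. The density is N/V, with N counted inside the same boundary that you used to obtain V. Keep the illumination, recording time and detection thresholds the same for both lines, and compare the per-nucleus values across independent cultures. Call the result localization density, because expression level and repeated blinking also affect the counts.

A volume measured before recording can be misleading in a related kind of experiment. When formaldehyde-fixed, permeabilized cells are switched straight into a solution near pH 3.6 to make a DNA dye flash, their nuclei can contract by roughly 40% within ten minutes. The earlier volume then overstates the volume actually imaged, and the remedy is to acidify slowly on the sample with glucose oxidase.

Your cells are alive in medium at pH 7.4, and your signal comes from photoconversion. Nothing in that medium change exposes them to acid, so you need neither a slow transition nor a volume correction. Use the segmented volumes as they stand, including those of the smaller nuclei.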